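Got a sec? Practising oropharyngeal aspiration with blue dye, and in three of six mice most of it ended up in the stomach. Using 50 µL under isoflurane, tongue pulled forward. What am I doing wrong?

Most likely they're a little too light and are swallowing. Isoflurane wears off within a minute or so of leaving the chamber, which would explain why it works only half the time. I'd work through these in order.

1. Get them deeper and move faster. Induce at 3 to 4% until breathing is slow and regular, roughly once a second, with no toe pinch response. Have the pipette loaded beforehand and aim to dose within about 15 seconds. If the tongue tugs back or the whiskers twitch, put the mouse back under first.

2. Cover the nose. Mice breathe through it, so liquid can sit in the throat until it's swallowed. Close both nostrils with a fingertip as soon as the drop is in, and release after a few good breaths, or promptly if breathing pauses.

3. Hold the tongue for longer. Keeping it out is what blocks swallowing, so hold it gently with blunt forceps until the liquid has vanished and for another five to ten breaths.

4. Check position and placement. Hang the mouse by its upper incisors on a board at about 60 degrees, with the neck straight. Put the dose on the very back of the tongue in one go, without pushing the tip down the throat, where it can enter the oesophagus.

Your 50 µL is standard for adults, though 30 to 40 µL is easier for mice under about 20 g. A good dose usually gives a faint crackle as the pool disappears on an inward breath.

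On the next few, have someone time you and watch the throat, then check lungs and stomach straight away, since dye cleared from the airways gets swallowed later. A gulp points to depth or tongue hold, while a pool that just sits there points to the nose. A trace in the stomach is normal. If you still can't get about nine in ten, try ketamine and xylazine for more working time, or learn intubation.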